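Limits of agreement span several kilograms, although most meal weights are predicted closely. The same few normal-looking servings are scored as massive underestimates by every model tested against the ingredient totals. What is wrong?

The reference weights for those few servings are almost certainly wrong. When every model misses the same ordinary-looking meals by kilograms, the ingredient totals are the common factor. Limits of agreement are the mean difference plus or minus 1.96 standard deviations, so a handful of huge errors can stretch them enormously.

Open the ingredient lists for those servings, sort by mass and look for these causes, likeliest first:

1. One ingredient has a unit or decimal error, such as 8.5 g entered as 8,500 g, or grams entered as a number of pieces. A single absurd line gives this away. Correct it from the original record.
2. A batch quantity was logged as one serving. The whole recipe, or one component such as the sauce, will be too large by a common factor. Rescale it by the fraction served.
3. A tare was missed, or cumulative scale readings were added together. Look for an excess matching the container's weight, or entries that rise steadily down the list. Subtract the container or take successive differences.
4. A merge duplicated rows or pooled several meals under one ID. Look for repeated ingredients, then fix the join.

The quickest confirmation is an independent weight for the plated meal, if one exists. Otherwise, compare the photos with similar servings of known weight.

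Where the true value can't be recovered, treat it as missing. Apply a plausibility rule to every serving, based on reference weights and photos alone, because dropping meals for being badly predicted flatters the models. Flagging totals above about 1.5 kg for review is a reasonable start for single plates. Also compare each ingredient with its usual portion and check that the ingredients sum to any stated total, since a plausible total can hide a bad entry.

Then redraw the Bland-Altman plot using the same predictions, and report the limits and mean absolute error with and without the corrections, listing the affected IDs. Recompute calories and nutrients for the corrected servings and check the training set too, since faulty masses carry into every label calculated from them.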